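A ratio misleads when its denominator behaves differently from the way the correction assumes. Urine metabolites are divided by osmolality, a measure of overall concentration, to allow for dilution. After heavy drinking, osmolality falls while background signals stay put, so division creates false rises.

Calcium imaging with Fura-2 divides signals excited at two wavelengths, supposedly cancelling dye fading. When the two fade at different rates, however, the ratio drifts, and recovery from a stimulus looks too fast or too slow.

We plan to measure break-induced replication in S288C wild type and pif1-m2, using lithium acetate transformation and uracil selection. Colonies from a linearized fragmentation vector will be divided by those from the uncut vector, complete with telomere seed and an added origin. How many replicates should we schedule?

Replication presumes a reference indifferent to the comparison, since repeating a biased division only makes the error more precise. Here the circle stands where osmolality did: if its yield falls in the mutant, efficiency is inflated and a defect may be hidden.

Such a circle can give no pif1-m2 transformants despite needing no repair, probably because of its seed. Unlike optical drift, a zero cannot be corrected afterwards. Schedule at least three independent experiments with a seed-free CEN/ARS control bearing the same marker. Use 100 ng of each DNA on separate portions of each preparation, and correct counts for the fraction plated. Remeasure wild type alongside, since efficiencies based on different controls cannot be pooled.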